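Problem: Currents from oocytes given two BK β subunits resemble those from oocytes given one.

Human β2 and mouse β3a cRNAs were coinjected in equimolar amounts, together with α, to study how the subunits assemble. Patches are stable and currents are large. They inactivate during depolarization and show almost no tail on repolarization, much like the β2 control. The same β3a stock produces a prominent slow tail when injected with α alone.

Most people first remake the β3a cRNA or adjust the α dose, but neither is likely to help. When the two compete, β2 is favored by about fourfold or more. Good expression alone does not protect β3a, and neither does its two- to threefold faster inactivation. The cause is unknown, but you can calibrate the effect.

1. Prepare both cRNAs side by side, and keep to those stocks and one oocyte batch.
2. Hold β2:α near 1:1, and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Expect only about half of the slow tail to return at 1:4.
3. Record trypsin removal of inactivation for every mix and both single-β controls. Take the digestion time constants from the controls.
4. Write the effective β2 fraction as p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the β2 and β3a doses.
5. Fit each assembly model to all mixes at once, varying only the shared advantage s, and then compare residuals.

Distrust any fit that needs a different s for each ratio. Retitrate if you change subunits, species or expression system.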